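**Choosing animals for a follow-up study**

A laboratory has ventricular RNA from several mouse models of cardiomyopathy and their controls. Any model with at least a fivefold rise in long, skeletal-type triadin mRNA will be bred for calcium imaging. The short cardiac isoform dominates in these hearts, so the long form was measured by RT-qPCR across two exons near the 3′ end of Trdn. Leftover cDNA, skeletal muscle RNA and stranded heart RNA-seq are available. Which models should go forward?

The selection must wait until the long isoform has been measured at a different junction. Trdn contains the promoter of the antisense lncRNA Trdn-as. In normal mouse heart, that promoter also drives a non-coding sense RNA, whose unannotated first exon splices onto the remaining 3′ exons. The existing assay counts this RNA as long triadin. An inflated control value compresses fold induction, so a qualifying model could be rejected. The bias has not been quantified, but it could account for most of the baseline.

1. Locate the cardiac terminal exon and the Trdn-as promoter, aided by H3K4me3 or open chromatin tracks. Work from these landmarks, since exon numbering varies.
2. Search the stranded reads for sense coverage restarting beside the promoter and splicing into Trdn. Regard every later exon as shared.
3. **Put the forward primer upstream of the internal promoter**, reading in the direction of Trdn. Amplify from the last sequence common to both isoforms, around exon 8, into the first skeletal-specific exons, around 9–10. Avoid the cardiac-specific end. A pair in host exons on either side of the promoter also works.
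4. Require a spliced product, because antisense transcription reaches exon 8.
5. Run the old and new assays with skeletal muscle as calibrator. For each, calculate Q = E^(Cq of calibrator − Cq of sample), where E is the amplification factor per cycle. A much larger distal Q suggests internal initiation, which 5′ RACE can confirm.
6. Using the upstream assay, normalize Q to stable reference genes and divide each model by its own control. Apply the fivefold threshold to these ratios.

Before breeding, check protein size by western blot. The upstream junction can also detect intermediate isoforms such as TRISK51, so attributing a calcium phenotype to TRISK95 first requires evidence for it from protein, long reads or long-range PCR.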